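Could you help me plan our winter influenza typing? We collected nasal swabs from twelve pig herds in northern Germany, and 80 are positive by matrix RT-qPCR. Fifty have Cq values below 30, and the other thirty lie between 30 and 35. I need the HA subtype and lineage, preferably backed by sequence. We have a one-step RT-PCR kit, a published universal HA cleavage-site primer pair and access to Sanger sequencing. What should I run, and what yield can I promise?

Your Cq values come from a conserved gene, so they reflect viral load without showing whether primers fit the far more variable HA. Universal cleavage-site primers validated mainly on avian viruses can fail on most European pig swabs, even strong positives. Another degenerate universal pair risks the same problem. What matters most is giving each lineage its own pair.

1. Build separate alignments of recent regional avian-like H1, human-like H1, pandemic H1 and H3 sequences.
2. Choose a pair for each that amplifies about 180–230 bases across the cleavage site. Keep degenerate positions few, match the 3′ ends closely, and relocate any primer that fits badly.
3. Combine all pairs in a one-step RT-PCR, with each primer at 0.2 µM.
4. Run 48°C for 30 minutes and 94°C for 2 minutes, then 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds. Finish at 68°C for 2 minutes. Adjust enzyme-specific steps for your kit.
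5. Gel-purify the products, sequence them and compare them with lineage references.

Budget on nine successes in ten below Cq 30 and one in six above it: 50 × 0.9 + 30 ÷ 6 gives about 50 sequences. These rates rest on little evidence, and mismatch is the probable rather than proven explanation, so pilot all four lineages before promising anything. When a strong sample fails HA but amplifies another segment, examine primer fit before repeating it.

Where a label is enough, start with lineage-specific multiplex RT-qPCR, which copes better with weak swabs and mixed infections. It too can miss mismatched viruses, so sequence its dropouts and update the assay. Run a subset both ways, expecting agreement. Refresh the alignments in later seasons, and obtain longer sequences if you need fine clades.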